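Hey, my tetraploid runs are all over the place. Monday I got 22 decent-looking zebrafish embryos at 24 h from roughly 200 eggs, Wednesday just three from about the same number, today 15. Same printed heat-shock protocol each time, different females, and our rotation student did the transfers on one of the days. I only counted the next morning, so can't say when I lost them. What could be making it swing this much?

My best bet is egg quality differing between females, with shock timing a close second. Yields of 1.5–11% aren't surprising for such a harsh treatment, and three runs can't separate female from operator, so I wouldn't blame the student yet.

- Egg quality affects both fertilization and heat tolerance. Use females rested for at least two weeks, squeeze soon after lights-on, and reject watery or whitish clutches.
- Timing matters because heat is best tolerated for only about two minutes, between pronuclear fusion and first mitosis, around 18 minutes after activation at 28°C. The customary 13 or 22 minutes also doubles the genome but tends to damage more embryos. Use IVF, start the timer when water hits the eggs, and hold them at 28°C, since a dish cooling on the bench develops more slowly.
- The heat delivered can vary with carried-over water and transfer speed. Use a mesh basket in a circulating bath, and measure the temperature beside the eggs. Around 41–42°C, half a degree matters.

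To separate these, take three females on one morning and keep their clutches apart. Split each into an unshocked control, a portion you shock and a portion the student shocks, all at the same interval after activation. Count cleaving eggs at 2–3 hours, then survivors at 6 and 24 hours.

Poor cleavage in controls means eggs or sperm. A consistent gap between operators means handling, while differences that follow the female despite good controls suggest clutch timing or heat tolerance. If everything shocked does badly, compare starts at 16, 18 and 20 minutes with your current time, since the best moment can shift between labs, then try half a degree cooler. Should that fail, pressure shock is worth trying if you can borrow a cell.

Also, your decent-looking embryos may be diploids that escaped the shock, so Monday could have been your weakest treatment. Watch the first hour or so and pick out embryos that stall for one division, at either one or two cells, and fall a cycle behind controls. Many will still be abnormal by morning, so more stalls needn't mean more healthy tetraploids. Then confirm some by flow cytometry or chromosome counts (100 rather than 50), and compare runs by healthy, confirmed tetraploids per fertilized egg.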